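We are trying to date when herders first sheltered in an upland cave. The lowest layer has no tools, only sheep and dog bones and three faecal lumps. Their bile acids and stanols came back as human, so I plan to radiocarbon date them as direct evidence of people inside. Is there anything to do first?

Yes, establish the producers genetically, or you may date a dog's visit. Faeces that look human chemically sometimes contain chiefly canine DNA, although evidence on the frequency is sparse.

Reserve a quarter gram from each lump's centre for shotgun sequencing. After removing duplicates, work out dog reads as a fraction of dog plus human reads, using blanks, cave sediment and well-attributed faeces as benchmarks. Look for short molecules with C-to-T damage at the ends, since excavators shed DNA too.

Claim direct human evidence only where ancient DNA backs the lipids. Report dog-dominated lumps as possibly canine.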